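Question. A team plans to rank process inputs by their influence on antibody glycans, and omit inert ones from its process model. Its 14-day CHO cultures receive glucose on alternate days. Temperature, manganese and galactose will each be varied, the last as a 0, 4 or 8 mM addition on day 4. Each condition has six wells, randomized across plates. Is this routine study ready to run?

Model answer. Plate position might be expected to bias the ranking, but the replicated, randomized layout deals with that.

One input differs from the others in being an alternative to a nutrient already supplied in excess. The influence of such an input may depend on its proportion of the supply, so a range that keeps this proportion low can make it seem unimportant. Replication only makes the underestimate more precise.

Here galactose stays minor relative to fed glucose at every level, and the model could lose a useful means of controlling galactosylation. Sugars that appear inert as boluses can act when they replace much of the feed. This isn't seen consistently across laboratories, and dose and timing remain alternatives to glucose competition as the explanation.

The team should keep the manganese boluses but redefine the galactose factor as 0, 10, 21, 42 and 83% of fed sugar by mass, holding the total constant at every feed from day 4. It should retain one galactose bolus arm to check whether regimen matters in this line, and lower any fraction that exhausts glucose. Galactose should leave the model only if the replacement series is flat too.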